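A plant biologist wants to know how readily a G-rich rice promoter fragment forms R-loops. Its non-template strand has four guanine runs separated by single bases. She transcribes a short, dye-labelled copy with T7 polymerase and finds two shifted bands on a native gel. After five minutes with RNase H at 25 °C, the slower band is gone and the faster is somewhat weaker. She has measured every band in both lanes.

1. Most people would first count the signal lost on digestion. Why might that fail?

R-loops containing short-looped G-quadruplexes can partly survive mild RNase H treatment and go uncounted.

2. What should she calculate?

She should divide both undigested shifts by total lane DNA. Both should run above a quadruplex-only marker and vanish when ITP replaces GTP, while 7-deaza-GTP should eliminate only the slower. Both substitutions include GMP.

3. Is resistance guaranteed?

No, findings differ between laboratories. She should run digestion time courses at 25 °C and 37 °C.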